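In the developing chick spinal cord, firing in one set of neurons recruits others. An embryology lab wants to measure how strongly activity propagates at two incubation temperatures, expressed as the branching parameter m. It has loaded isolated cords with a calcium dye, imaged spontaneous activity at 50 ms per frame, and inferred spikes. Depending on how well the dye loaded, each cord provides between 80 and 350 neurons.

Suppose each spike causes, on average, m spikes one frame later, on top of a steady input h. Total activity then obeys E[A(t+1) | A(t)] = m·A(t) + h. Iterating shows that the slope of A(t+k) on A(t) is m^k. Missing spikes at random multiplies every slope by one constant, giving r_k = b·m^k. This is the basis of multistep regression.

Imaging, however, watches fixed neurons and sums their spikes over slow frames. Together these can bias m downward, severely below roughly 100 neurons, so using every cell can turn poor dye loading into a temperature effect. The procedure must therefore control neuron count.

1. Sum spikes across neurons, compute r_k, and fit b·m^k over common lags spanning several multiples of τ = −Δt/ln(m), where Δt is the frame interval.

2. The derivation assumes stationarity, so also fit an exponential with an offset and a line. Reject a cord if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. A nonsignificant mean r_k does not disqualify a clear decay.

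3. Refit many random subsets at several sizes, and plot m against count for each cord. The rough threshold comes from one model, so locate your own. Entirely flat curves make matching unnecessary.

4. Blind to temperature, choose one count on the plateau, provisionally 125 or more. Exclude smaller recordings and report them by group. A tiny common count will not do, because the bias also depends on the true m.

5. Average repeated draws at that count, treating each cord's value as a probable lower bound.

6. If frame intervals differ, convert with m_ref = m^(Δt_ref/Δt).

7. Matching is an untested precaution, so repeat at other counts, including one that restores excluded cords. Confirm that shuffling time flattens r_k to about zero.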